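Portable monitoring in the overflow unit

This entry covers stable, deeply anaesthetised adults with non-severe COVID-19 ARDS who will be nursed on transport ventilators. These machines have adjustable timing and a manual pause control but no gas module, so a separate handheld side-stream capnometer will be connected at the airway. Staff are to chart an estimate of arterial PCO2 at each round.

Ordinary breaths in these patients read roughly 10 mm Hg below arterial PCO2, but a long exhalation after a breath hold averages 1–2 above it.

1. Confirm that the patient is passive and can tolerate apnoea, since breathing will stop briefly.
2. Select 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration.
3. Pause at end-inspiration for 10 seconds, read the end of the first exhalation, and reinstate the prescribed settings.
4. Chart that estimate, inferring nothing about dead space, which may persist. Sample blood instead for other conditions, or if being 8 mm Hg out would change care.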